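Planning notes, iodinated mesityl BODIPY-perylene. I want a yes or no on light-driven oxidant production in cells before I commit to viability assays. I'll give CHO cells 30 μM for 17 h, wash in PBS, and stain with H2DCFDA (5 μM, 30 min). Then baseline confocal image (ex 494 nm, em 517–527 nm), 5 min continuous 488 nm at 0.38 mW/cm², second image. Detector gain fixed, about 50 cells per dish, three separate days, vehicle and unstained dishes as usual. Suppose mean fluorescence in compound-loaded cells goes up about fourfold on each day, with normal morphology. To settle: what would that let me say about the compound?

The signal begins with compound retained after washing, probably mostly in membranes and lipid droplets. H2DCFDA then enters, loses its acetates and becomes oxidisable H2DCF. Some probe and fluorescent product leak out, which would lower the response. Illumination delivers about 0.11 J/cm², roughly tens of excitations per sensitiser molecule, and iodination should channel many of these into triplets.

The same light could oxidise the probe without the compound, through cellular flavins or through DCF sensitising its own formation. To explain the result, that background would have to approach fourfold by itself. At this low dose a much smaller rise is likely, and vehicle dishes stained and illuminated identically measure it directly, including the contribution of the imaging scans.

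The compound could also turn into something brighter in the detection window, for example by losing iodine. Its unchanged emission is already in the baseline. Even a product thirty times brighter would need about 10% conversion, with the compound supplying all the baseline signal, to give a fourfold rise. That demands unusually efficient photochemistry for so few excitations. It is unlikely, and including compound-loaded cells among the unstained dishes checks it.

The remaining triplet energy can form singlet oxygen or radicals, or drive direct electron transfer from the probe. Much of the oxidant is consumed by cellular targets, and H2DCF reports singlet oxygen largely through secondary products. Final brightness therefore reflects an unknown fraction of the chemistry, but each route represents compound-sensitised oxidation.

With the illuminated vehicle and unstained dishes staying near baseline, a reproducible fourfold rise is a yes: the compound drives light-dependent oxidation in CHO cells under these conditions, and viability assays are justified. It does not identify the oxidant or mean four times as much was made. Normal morphology after five minutes says little about later survival, so the viability assays should compare light and dark treatments at around 24 h.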